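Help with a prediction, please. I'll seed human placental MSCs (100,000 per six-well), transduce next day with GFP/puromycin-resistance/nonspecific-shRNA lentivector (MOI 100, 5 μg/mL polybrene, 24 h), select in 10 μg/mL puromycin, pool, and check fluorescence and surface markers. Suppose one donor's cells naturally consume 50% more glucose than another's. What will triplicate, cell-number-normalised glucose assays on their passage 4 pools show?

If the pools were green and carried normal markers but gave the wrong donor comparison, the unseen step would be a metabolic change during transduction or selection. GFP expression is one candidate. However, a burden shared proportionally by both donors cancels in the ratio. Erasing a 1.5-fold difference would require consumption to fall by a third in the higher donor alone, or rise by half in the lower. GFP probably makes up roughly a percent or less of cell protein, and both donors receive the same vector and control shRNA, so such a large, one-sided effect is unlikely.

Polybrene and puromycin could also slow growth or leave an unrepresentative set of survivors, and enlarged, senescent MSCs can retain their surface markers. That would matter if one donor suffered much heavier losses. At MOI 100, though, a large share of the 100,000 cells should be transduced, leaving tens of thousands of founders whose clonal and insertion-site differences average out. A bottleneck severe enough to change the answer would usually be visible as extensive death or slow recovery.

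The passage 4 pools should therefore retain the donor difference, with the higher consumer using roughly 1.5 times as much glucose per cell when assayed at comparable density over the same interval. Absolute rates may shift modestly with handling and passage, but the ranking and approximate size of the gap should hold.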